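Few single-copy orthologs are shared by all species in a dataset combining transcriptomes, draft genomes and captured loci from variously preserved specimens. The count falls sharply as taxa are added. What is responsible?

The likeliest cause is the requirement that every gene be present in every species, because independent gaps multiply. Even with 95% recovery per sample, only about 8% of genes survive across 50 taxa. Transcriptomes lack unexpressed genes, drafts fragment them, degraded specimens drop loci, and capture limits the shared set to its targets. Accept loci present in 50 to 75% of taxa instead.

Next comes false duplication. Isoforms, uncollapsed haplotypes and split gene models all make single-copy genes appear multiple. Keep one isoform per gene, purge haplotigs and screen for contamination. Real duplications matter mainly in polyploid groups or at deep divergences, and pruning gene trees rescues many of those loci.

To tell these apart, take the gene count matrix and tally, for each sample, the zeros and the counts above one. Zeros indicate missing data, clustering by data type or preservation indicates a technical cause, and extra copies shared across a clade suggest real duplication. Often a few poor samples explain most of the loss.

I would define orthologs using only the best genomes and transcriptomes, then search the other samples against that set, using the capture targets as the core. Compare trees at 50, 70 and 90% occupancy, checking that taxa do not group by data type. If usable loci remain scarce, retain multicopy families and use ASTRAL-Pro.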